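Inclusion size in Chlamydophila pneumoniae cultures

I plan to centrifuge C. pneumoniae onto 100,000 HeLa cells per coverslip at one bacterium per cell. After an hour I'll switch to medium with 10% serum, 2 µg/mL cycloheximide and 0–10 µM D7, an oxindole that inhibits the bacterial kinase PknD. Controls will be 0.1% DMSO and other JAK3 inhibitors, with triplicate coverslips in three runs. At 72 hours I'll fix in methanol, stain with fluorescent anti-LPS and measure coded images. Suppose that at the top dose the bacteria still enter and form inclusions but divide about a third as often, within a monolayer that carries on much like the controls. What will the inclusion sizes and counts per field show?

Let's turn division rate into size. As a rough estimate, control bacteria manage eight or nine doublings by 72 hours, giving several hundred per inclusion. At a third of that rate we get about three doublings, or around ten bacteria. If volume roughly follows number, diameter falls about three- to fourfold, though enlarged bacteria would soften that difference.

Now suppose we reached a wrong answer despite good controls. One route would be D7 harming the HeLa cells and starving the bacteria indirectly, which other JAK3 inhibitors wouldn't exclude. But explaining such a slowdown should take substantial host injury, and here the monolayer carries on like the controls. That makes it an unlikely explanation.

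The other route is counting. A size threshold chosen for control inclusions could discard small ones and suggest that fewer cells were infected. However, a cluster of around ten bacteria should be roughly 2–3 µm across and visible with anti-LPS at adequate magnification, so we only need to avoid a large size cutoff. Entry occurs before D7 is added, and 72 hours leaves little opportunity for secondary inclusions to raise the control count.

We should therefore see much smaller inclusions at 10 µM, with about the same number per field as in DMSO. Lower doses should range from control-sized to intermediate, and the other JAK3 inhibitors should resemble DMSO if they leave the bacteria alone. That pattern indicates slowed growth after entry, although it doesn't by itself establish PknD as the responsible target.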